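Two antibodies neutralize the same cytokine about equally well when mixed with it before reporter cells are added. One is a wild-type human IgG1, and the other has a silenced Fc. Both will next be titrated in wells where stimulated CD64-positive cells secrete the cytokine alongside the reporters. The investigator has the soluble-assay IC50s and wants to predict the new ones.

Begin with how each signal arises. Premixing lets antibody bind before cytokine meets a receptor, giving a baseline IC50, B. In co-culture, antibody must intercept fresh, locally concentrated cytokine for hours. Represent that extra difficulty by a factor P:

Silenced IC50 ≈ P × B, with P around 10 and a planning range of 5-20.

Wild-type IgG1 faces the same difficulty, but it binds CD64 and captures cytokine at the source, roughly cancelling P:

Wild-type IC50 ≈ B.

Holding the silenced antibody at B and crediting the wild type with a gain omits P, making both predictions about tenfold too low. A tight binder may have little room to gain anyway, since occupying half the cytokine takes bivalent IgG at no less than a quarter of its molar concentration.

Measure B in premixed conditioned medium, then run twelve threefold dilutions from about 100 times the highest predicted IC50. Report each antibody's shift from B and the ratio between antibodies.

These factors rest on one cytokine and one producer line, and the mechanism is inferred. Check whether blocking CD64 moves the wild type toward the silenced value.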